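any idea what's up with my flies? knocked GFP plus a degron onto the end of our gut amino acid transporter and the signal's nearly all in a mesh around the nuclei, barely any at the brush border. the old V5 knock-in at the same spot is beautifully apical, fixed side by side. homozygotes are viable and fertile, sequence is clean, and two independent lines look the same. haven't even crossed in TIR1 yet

That mesh is almost certainly ER, and my bet is that the new tag is holding up folding or export. The V5 line shows that the site tolerates a small tag, so keep using it for localization. Two clean, independent lines make a stray mutation unlikely. Healthy homozygotes don't clear the fusion, since a little surface protein or a redundant transporter may be enough.

There are three causes I'd consider, in this order:

- The bulky tag may obstruct an export signal or assembly with a partner subunit. Try a flexible linker of 15 to 20 residues, or move it to the other terminus if that is cytosolic.
- GFP may be dimerizing or folding poorly. Ordinary EGFP self-associates weakly, which matters on membranes, so use monomeric superfolder GFP. Bright whorls would point this way.
- The degron or the new terminus may cause retention. Check whether the cassette ends in something resembling a dilysine retrieval signal, and change the end or swap the tag order if so.

First, stain guts from GFP/V5 transheterozygotes for both tags and an ER marker such as Calnexin 99A. Apical V5 beside ER-bound GFP in the same cell confirms a problem with the fusion itself, while trapped V5 suggests it holds back its partners too. Use anti-GFP and longer exposures, which can reveal an apical pool that native fluorescence misses. Run a GFP western as well, to check that you are seeing full-length protein, warming samples to 37 °C because boiling aggregates transporters.

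These lines may still work for depletion. They could already be partial loss-of-function, so check that your readout is normal in untreated homozygotes. If it is, cross in TIR1 and check that auxin removes the faint apical pool as well as the ER signal. Include untreated degron and auxin-fed parental flies, and confirm any phenotype by RNAi and by rescue with a degron-free copy.

If they fail those checks, I'd rebuild with V5 plus a minimal degron at the same site, dropping GFP unless you need live imaging. If you do, compare variants as modestly expressed transgenes before making another knock-in. Even a small degron can disrupt trafficking, so stain the new line beside the V5 one. If it is also trapped and fails the same checks, fall back on gut-specific RNAi or CRISPR.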